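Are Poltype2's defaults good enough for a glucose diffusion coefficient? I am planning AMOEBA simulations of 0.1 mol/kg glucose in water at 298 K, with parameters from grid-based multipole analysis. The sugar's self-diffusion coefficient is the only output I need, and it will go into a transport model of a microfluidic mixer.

Yes, they are fine for this job. The default that deserves thought is the 0.7 factor on hydroxyl oxygen quadrupoles. It matters when you want glucose's hydration free energy from this workflow, because it leaves that several kcal/mol less negative than the conventional reference. Diffusion becomes a concern in concentrated solutions, where glucose moves too slowly with either scaled or full quadrupoles.

You want only diffusion, at 0.1 mol/kg. Both settings give realistic values up to 0.5 mol/kg, so there is no reason to edit the file.

Equilibrate the density at 298 K, then run several independent trajectories with a thermostat that barely disturbs the dynamics. Unwrap the coordinates and calculate the mean squared displacement of the glucose centres of mass. Fit the linear region against time and take D = slope/6. Apply the usual correction for periodic box size, and use the spread among runs for your error bar.

Keep the default parameters and put that coefficient into your mixer model.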